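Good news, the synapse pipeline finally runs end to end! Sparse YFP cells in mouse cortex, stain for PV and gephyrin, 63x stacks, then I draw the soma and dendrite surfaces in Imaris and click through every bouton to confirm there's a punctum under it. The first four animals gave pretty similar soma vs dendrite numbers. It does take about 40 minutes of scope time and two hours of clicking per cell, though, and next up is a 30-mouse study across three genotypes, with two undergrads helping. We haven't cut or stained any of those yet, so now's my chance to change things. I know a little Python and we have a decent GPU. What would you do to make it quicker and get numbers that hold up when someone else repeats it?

First, stop requiring gephyrin. It can be undetectable at roughly a quarter of somatic PV synapses but fewer dendritic ones, so even consistent counts can understate the soma's share. Count PV boutons containing synaptotagmin-2 or VGAT and apposed to GABA-A receptor α1 or γ2, and report total contacts too.

Then I'd automate the pairing and have people check only the surfaces and a sample of calls, which saves most of the clicking and reduces differences between scorers.

Start in Imaris with batched Surfaces for YFP and boutons, Spots for the receptor, and exported distances filtered in Python. Try requiring a spot center within about 0.3 µm of both the bouton edge and YFP surface. Tune on restained sections from two pilot animals, test against fresh clicks on the other two, separately for soma and dendrites, then freeze the settings. If segmentation is the weak point, try ilastik for puncta or Cellpose on your GPU for somata.

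To cut scope time, crop to the soma and two or three dendritic segments at fixed distances, using roughly 80 nm pixels and 0.2 to 0.3 µm steps. Five or six cells per mouse is a reasonable start, all in one layer and within the depth your antibodies reach.

Before cutting, validate on spare tissue, since receptor stains can miss synapses too. Estimate misses per compartment, ideally by electron microscopy, and chance pairs by shifting the receptor channel. Favor synaptotagmin-2, since genotype could alter PV levels without changing synapse number. Standardize fixation, balance genotypes across staining rounds, include a reference section in each, and check channel alignment with beads.

Blind the filenames and have both undergrads score the same random 10% to measure agreement. Analyze with mouse as the unit, and archive the settings, code and one worked example.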